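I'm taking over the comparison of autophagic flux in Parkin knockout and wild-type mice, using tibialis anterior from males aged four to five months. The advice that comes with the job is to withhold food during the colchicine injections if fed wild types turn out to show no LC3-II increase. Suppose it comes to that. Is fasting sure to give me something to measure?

If fed controls stayed flat and I simply carried on, the genotypes might look the same while telling me nothing about flux. Would fasting get me past that? Yes. In this muscle, in males of this age, fasting plus colchicine produces marked accumulation. Whether Parkin loss changes it is then something I can test.

I may well not need it. Fed mice usually respond to 0.4 mg/kg/day, though experience differs from lab to lab, so I'll begin with two daily intraperitoneal doses against vehicle in fed wild types. Before believing a flat result, I'll check my positive lysate, loading, dosing, sensitivity and animal numbers. I won't try 0.6 mg/kg, because mice can die of it.

Fasting costs a lot of body weight, so it means explicit approval, constant water, frequent checks, humane endpoints and the shortest workable duration. Each genotype and diet needs its own vehicle group to subtract.

If the pilot responds, I stay with fed mice. If it doesn't, I add fasted groups and call their result induced flux.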